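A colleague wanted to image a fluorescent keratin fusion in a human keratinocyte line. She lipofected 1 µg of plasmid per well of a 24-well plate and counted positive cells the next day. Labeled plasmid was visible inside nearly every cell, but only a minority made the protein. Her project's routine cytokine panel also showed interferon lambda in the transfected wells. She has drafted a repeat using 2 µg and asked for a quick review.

The repeat should go downward. Plasmid is already getting in, and the interferon suggests that DNA sensing may be suppressing expression. In such cells, a tenth of the usual DNA can give substantially more positives. She should compare 1, 0.5, 0.25, 0.1 and 0.05 µg in triplicate, all with her present lipid volume. She should omit filler vector, which could also trigger the sensors. The dose to keep is the lowest on the plateau of percent positive. The mechanism is unproven and keratinocytes may differ, so her own counts must decide.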